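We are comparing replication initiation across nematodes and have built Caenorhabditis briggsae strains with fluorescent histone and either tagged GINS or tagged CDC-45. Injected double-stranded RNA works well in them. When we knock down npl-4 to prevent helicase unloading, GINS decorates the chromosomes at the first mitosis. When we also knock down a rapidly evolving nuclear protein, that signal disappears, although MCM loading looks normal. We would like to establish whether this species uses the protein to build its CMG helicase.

Work out what produces the signal. MCM-2-7 is loaded, CDC-45 and GINS join it, the helicase is activated, and blocked unloading preserves it until mitosis. An empty mitotic chromosome does not reveal where this history went wrong. In C. elegans, losing the activator SLD-2 leaves little mitotic CMG despite GINS recruitment in S phase. Inactive CMG might be unstable, though that is unproven.

You therefore need to look at initiation itself. In C. elegans it occurs on chromosomes still condensed from meiosis, and unwinding opens them. Either defect prevents unwinding, so either keeps chromosomes compact, where bound protein stands out against the soluble pool. Only failed activation, however, leaves GINS bound. The procedure follows from this difference.

1. Verify that C. briggsae also begins replication on condensed chromosomes, using early EdU labeling and checking that cdc-45 RNAi delays decondensation. Otherwise, this readout does not transfer.
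2. Deplete the candidate without npl-4 RNAi. Include untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion, validated in this species, for delayed activation.
3. Film the female pronucleus, next to the polar body, from the end of meiosis II. Pronuclear migration is too late.
4. Time decondensation and divide chromosomal GINS intensity by nucleoplasmic intensity, taking cutoffs from the controls.
5. Read a delay without chromosomal GINS as failed assembly, provided licensing and nuclear GINS are normal. Read a delay with persistent GINS as probable failed activation, and confirm that CDC-45 is there too.
6. Corroborate a strong activation block through reduced early EdU incorporation, scarce RPA foci and no TIM-1 accumulation. Reduced EdU alone fits either defect.

Normal timing could reflect weak knockdown or redundancy, so verify depletion and repeat in the mcm-10 deletion. If assembly fails, any additional role in activation remains hidden.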